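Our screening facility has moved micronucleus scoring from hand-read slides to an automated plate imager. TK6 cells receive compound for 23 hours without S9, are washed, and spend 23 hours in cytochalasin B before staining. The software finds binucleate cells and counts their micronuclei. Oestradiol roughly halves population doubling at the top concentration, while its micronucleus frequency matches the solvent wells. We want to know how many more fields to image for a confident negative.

Work backwards from the image. A micronucleus appears when a chromosome or fragment is left behind at division. If the compound must be present for that to happen, then roughly:

Induced micronuclei ∝ divisions during exposure × chance of error per division.

Oestradiol holds cells in G1, shrinking the first factor. Cells that resume cycling after washout become scorable binucleates, but they divide in clean medium. Arrest also lowers population doubling, so the toxicity target can be met while the signal stays at background. More fields would only measure that background more precisely.

The factor to change is therefore contact time. Add a plate exposed for 48 hours, wash it, give 4.5 µg/mL cytochalasin B for 23 hours, and fix at hour 71. Include time-matched controls, kept below one million cells/mL, and aim for about 50% relative population doubling at the top concentration, counted in wells without cytochalasin B. Accept a negative only when valid 4-, 23- and 48-hour exposures agree.

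The mechanism is unproven and the supporting evidence is narrow, so compare those plates side by side on your imager.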